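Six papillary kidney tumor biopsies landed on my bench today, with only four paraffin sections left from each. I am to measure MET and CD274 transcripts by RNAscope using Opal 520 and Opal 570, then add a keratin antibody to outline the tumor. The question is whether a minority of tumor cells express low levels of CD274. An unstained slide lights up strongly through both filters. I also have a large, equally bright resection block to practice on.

The usual approach is to bleach away background before staining begins, but alkaline peroxide at that point costs RNAscope signal, probably by degrading the targets. My faintly positive CD274 cells would be the easiest to lose. Nor can I safely bleach once the Opals are deposited.

That leaves the gap between AMP3 and the first HRP reagent, where the finished probe and amplifier assemblies should hold up. I will pretreat normally, kit peroxide block included, then hybridize and complete all three amplifications. Following a PBS dip, the slides will lie in a clear dish on our white lightbox for 30 minutes, covered with fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. I will flush them with sterile deionized water and then wash buffer to protect the HRP, develop both channels, and add keratin last.

This timing has only qualitative backing, so the practice block goes first. Serial sections will get PPIB or dapB, with or without bleach, at matched exposures. I need less haze, blank dapB and stable PPIB counts. If PPIB drops, I will cut the minutes.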